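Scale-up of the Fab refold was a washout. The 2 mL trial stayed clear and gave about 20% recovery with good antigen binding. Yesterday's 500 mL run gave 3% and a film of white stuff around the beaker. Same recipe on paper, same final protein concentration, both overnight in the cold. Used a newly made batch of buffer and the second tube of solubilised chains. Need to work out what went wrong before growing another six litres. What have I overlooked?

My best bet is mixing. A 2 mL refold mixes instantly, whereas in 500 mL the chains can lose their denaturant while still concentrated, and aggregate. Next time I'll feed them in below the surface over 30 to 60 minutes, stirring without a vortex, then cover and stop the stirrer. Overnight stirring could itself explain the film, especially if it sat at the waterline.

But I also changed two other things. The new buffer could have the wrong pH (arginine base versus hydrochloride, or Tris adjusted at a different temperature) or redox balance. I'll check its pH cold and add fresh redox reagents just before use. Less likely, the second tube differs in concentration, chain ratio or reduction, so it gets an A280 and reducing and nonreducing gels, then fresh reduction and desalting if crosslinked.

The quickest test is four 2 mL refolds, crossing old and new buffer with tubes one and two, as leftovers allow. Failure should follow the guilty ingredient, and if new buffer with tube two works, it's the handling. If I'm short of chains, I can redissolve the white film in 6 M guanidine with DTT, then desalt.

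No six litres until 50 mL works, allowing two or three days for chain pairing. If that still precipitates, I'll halve the concentration or add the chains in pulses several hours apart.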